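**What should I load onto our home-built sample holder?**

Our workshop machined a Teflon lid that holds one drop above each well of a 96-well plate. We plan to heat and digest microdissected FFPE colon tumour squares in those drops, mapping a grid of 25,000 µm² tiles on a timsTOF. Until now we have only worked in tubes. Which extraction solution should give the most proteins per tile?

Start with 13 µL of 25 mM triethylammonium bicarbonate and no detergent. Your lid is effectively a hanging-droplet chip, so the tube habit of adding dodecyl maltoside (DDM) is likely to lower your counts, increasingly so with dose. Teflon probably offers little adsorption for it to block, and it weakens the surface tension supporting the drop. Adding it after heating does not avoid the penalty.

Set the loaded lid over a chilled plate and give it 40 minutes on a 90 °C block, leaving the heater uncovered. Drops should stay put and shrink by only about 1 µL. Let them cool for five minutes, supply 2.5 µL of trypsin/Lys-C at 10 ng/µL, and hang them again for an hour at 37 °C. Stop with 1 µL of 10% formic acid before spinning onto conditioned C18 tips. Digesting on the tips can cost about half your identifications.

Not every group sees the same detergent effect. Validate your lid with five comparable tiles each at 0%, 0.02% and 0.2% DDM, searched independently.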